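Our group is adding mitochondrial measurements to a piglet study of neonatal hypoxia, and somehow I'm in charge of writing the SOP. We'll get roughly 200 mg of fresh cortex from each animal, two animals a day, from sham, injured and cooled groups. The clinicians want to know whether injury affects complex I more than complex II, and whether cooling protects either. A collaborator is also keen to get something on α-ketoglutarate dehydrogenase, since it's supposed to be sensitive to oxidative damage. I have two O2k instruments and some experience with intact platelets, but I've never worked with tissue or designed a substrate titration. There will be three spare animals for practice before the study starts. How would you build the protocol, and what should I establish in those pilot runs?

I'd use fresh homogenate, about 2 mg tissue per chamber in MiR05 at 37 °C, running two protocols in duplicate:

- For complexes I and II, add pyruvate/malate (5/2 mM), ADP (2.5 mM), glutamate (10 mM), cytochrome c (10 µM), succinate (10 mM), titrated FCCP, rotenone (0.5 µM) and antimycin A (2.5 µM).
- For α-ketoglutarate-supported respiration, add α-ketoglutarate (10 mM), malate and ADP. This also depends on complex I, so freeze tissue for a direct enzyme assay and citrate synthase.

Keep these separate. In brain, α-ketoglutarate can suppress succinate respiration despite rotenone and hide group differences, probably by favouring formation of oxaloacetate, a complex II inhibitor that glutamate removes.

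Use the first piglet to settle tissue loading, ADP and FCCP doses, and whether synaptosomes need digitonin. Use the second for stability on ice and duplicate agreement, and the third for a full rehearsal. Standardize cortical region and sampling delay, and compare groups on the ADP-stimulated rate before succinate (complex I) and the uncoupled rate after rotenone (complex II).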